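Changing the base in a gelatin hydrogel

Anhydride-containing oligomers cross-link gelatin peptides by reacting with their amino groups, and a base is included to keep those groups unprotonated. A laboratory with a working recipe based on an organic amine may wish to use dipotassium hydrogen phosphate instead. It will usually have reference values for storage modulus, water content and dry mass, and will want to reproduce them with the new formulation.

Most workers begin by vortexing all three stocks together as before. This yields weak, non-uniform gels, because concentrated K₂HPO₄ forms a precipitate with the peptide and cross-linking starts before it redissolves. Adding phosphate last would preserve that overlap, while using less sacrifices reactive amines.

The remedy is to finish dissolution before starting the reaction. Prepare peptide at 1.25 times and phosphate at 5 times their intended premix concentrations, for which 30% (w/v) and 174 mM are suitable starting values. Add one volume of phosphate to four of peptide. Mix thoroughly for at least 30 s, and in every case until completely clear. Then add 7% oligomer in DMF, equal in volume to the premix, begin timing, vortex for 5 s and mould promptly.

Gelation takes roughly three times as long as with the amine, and a trial disc will establish working times. Since the procedure has been examined over few conditions, confirm clearing with each new gelatin or higher concentration. Compare washed gels with organic-base controls by swollen modulus, water content and salt-corrected dry mass.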